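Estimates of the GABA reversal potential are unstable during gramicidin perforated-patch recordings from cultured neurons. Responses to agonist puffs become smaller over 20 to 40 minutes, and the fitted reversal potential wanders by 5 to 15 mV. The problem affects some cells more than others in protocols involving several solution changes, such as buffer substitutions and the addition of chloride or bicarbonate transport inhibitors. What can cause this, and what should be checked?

The likeliest cause is changing access resistance, compounded by real chloride shifts from the puffs and solution changes. Shrinking responses can also reflect receptor rundown or block.

Compare the slope and intercept of successive leak-subtracted I-V curves. A lower slope at stable access suggests fewer active receptors, whereas a shifted intercept suggests an altered gradient or voltage error.

Wait for access to plateau, measure it before every estimate, and correct offline, since 200 pA across 50 MΩ gives a 10 mV error. An abrupt fall with a positive reversal shift indicates rupture when using high-chloride pipettes. Include Alexa 488, discard cells that fill, and prepare gramicidin fresh every two hours.

To limit desensitisation and chloride loading, use 10 to 20 ms puffs of about 10 µM muscimol, 30 to 60 seconds apart, and hold near reversal between trials. Keep bath level steady, match the puffer solution to the bath, and use a 3 M KCl agar bridge, because chloride substitutions shift a bare reference wire.

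Bicarbonate permeates these receptors, so buffer changes genuinely move the reversal potential. Allow ten minutes for equilibration. Some transport inhibitors, notably furosemide and the sodium-bicarbonate cotransport inhibitor S0859 at 50 µM, can also block GABA-A responses, leaving too little current for a reliable fit. You can test this in whole-cell recordings by comparing slope conductance in drug and vehicle.

Start with a 40-minute control using sham switches. If only that is stable, add manipulations back individually, or use one per cell.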